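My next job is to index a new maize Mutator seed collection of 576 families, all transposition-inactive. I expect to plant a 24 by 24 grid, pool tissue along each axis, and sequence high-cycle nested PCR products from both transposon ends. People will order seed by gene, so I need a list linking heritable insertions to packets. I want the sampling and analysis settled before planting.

The natural first pass is to keep sites with two junctions and heterozygote-level coverage. But roughly one site in four will have a single end, even with deep sequencing, and counts range several hundredfold across insertions. I'd be leaving many sites out of the index.

An insertion seen in its row and its column usually agrees within twofold, so recurrence looks more useful. Occasional tenfold differences mean I shouldn't enforce that agreement.

I'll punch one leaf for the row and an opposite leaf for the column. They presumably come from separate lineages, which should confine somatic events to one pool. After moving reverse-read starts eight bases left for the nine-base duplication, I'll sum the ends and scale by pool totals. Exactly one row plus one column earns an entry, from either end. Sites on only one axis get set aside as suspected somatic events, and those in several rows and columns need genotyping.

Before release, I'll count the one-ended or weak entries and test about 20 by locus-specific PCR beside 20 strong, two-ended ones, sowing several kernels each to allow for segregation. If they confirm about equally, they stay. Otherwise, each needs confirmation before its seed ships.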